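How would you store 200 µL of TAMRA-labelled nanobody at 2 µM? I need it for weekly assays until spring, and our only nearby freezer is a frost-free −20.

I'd add carrier protein and keep it in 50% glycerol, inside an insulated container in that freezer. The glycerol keeps it liquid at −20 °C, so defrost cycles won't repeatedly freeze and thaw it. At only about 30 µg/mL, your other main risk is loss to the tube walls, which the carrier limits.

To your 200 µL, add 4 µL of 100 mg/mL BSA and 200 µL of sterile, high-purity glycerol. Glycerol is easier to weigh than to pipette, and you need about 250 mg. Mix gently but thoroughly and spin briefly. You will have roughly 400 µL at 1 µM with 1 mg/mL BSA. If albumin interferes with your assay, use 0.02 to 0.05% Tween 20 instead.

Split it into about eight 50 µL portions in low-binding tubes, preferably with gasketed screw caps, and protect them from light. Put them in a prechilled benchtop cooler, or a small foam box with frozen gel packs, at the back of the freezer. Work through one tube at a time, keeping it on ice while you pipette, and make dilutions fresh. A 100-fold dilution leaves 0.5% glycerol, which most assays tolerate, but match it in your blanks.

If your assay can't take the glycerol, keep it in the dark at 4 °C with the BSA and 0.02% sodium azide. Many nanobodies last for months that way, though azide is unsuitable for live cells and inhibits HRP. If you can borrow −80 °C space, even in another building, snap-freeze half in small aliquots as a reserve and fetch one each month.

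Before storing it, record the fluorescence of a fixed dilution against a free TAMRA standard, along with its response to a known amount of antigen. Repeat this monthly, because fluorescence can survive after binding has declined. Also count your remaining assays now: 25 weeks allows about 15 µL of the glycerol stock per week.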